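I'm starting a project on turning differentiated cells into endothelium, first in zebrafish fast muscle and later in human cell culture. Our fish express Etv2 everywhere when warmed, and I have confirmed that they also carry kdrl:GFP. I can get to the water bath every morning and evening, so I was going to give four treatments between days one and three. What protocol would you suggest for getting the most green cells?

Warm them just once, at 24 hours postfertilization, for 30 minutes at 38.5°C. That should give abundant ectopic GFP, while four treatments 12 hours apart should leave virtually none. Etv2's natural role is brief, and repeating it can wipe out even a target gene's signal. This rests on qualitative evidence, so compare one, two and four treatments at 72 hours, alongside identically warmed siblings without inducible Etv2. For the human cells, also try several days of constant induction, which can convert them, both with and without a withdrawal period.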